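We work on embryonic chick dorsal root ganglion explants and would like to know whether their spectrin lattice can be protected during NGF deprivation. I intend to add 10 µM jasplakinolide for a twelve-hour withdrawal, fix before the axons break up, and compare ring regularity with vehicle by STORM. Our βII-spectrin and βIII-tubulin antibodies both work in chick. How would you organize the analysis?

Measure how much of each axon carries spectrin as well as how regular it is. In mouse sensory axons, withdrawal disrupts the pattern without reducing coverage, whereas your dose preserves the pattern in most regions and depletes some stretches. Regularity alone could therefore make a patchy lattice look fully rescued. This rests on one culture system and dose, so add NGF-fed drug and vehicle groups to see whether chick behaves similarly.

Choose isolated axons from the tubulin image, retaining any with spectrin gaps. Favor distal regions, because healthy proximal axons appear less periodic in limited mouse data, and locate a suitable zone in your own controls.

In aligned widefield images, skeletonize tubulin and apply a single spectrin cutoff based on background. Divide spectrin-positive skeleton length by total length, accepting gaps only where tubulin is continuous and sharp.

For STORM, autocorrelate successive 1,900 nm lengths using 10 nm bins. Average per axon, then subtract the trough near 95 nm from the peak near 190 nm. Check whether empty lengths change your answer, and claim full protection only if both measures match healthy axons.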